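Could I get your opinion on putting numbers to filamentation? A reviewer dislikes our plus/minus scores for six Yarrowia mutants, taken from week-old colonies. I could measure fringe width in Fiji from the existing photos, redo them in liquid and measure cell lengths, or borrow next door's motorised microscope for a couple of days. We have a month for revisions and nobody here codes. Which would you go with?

I'd measure the existing photos in Fiji. That puts numbers on the very phenotype the reviewer questioned, needs no coding and should take a day or two. It works provided the edges are sharp, the scale is known and you have colonies from about three independent experiments.

Have a colleague rename the files so you measure blind. Set the scale, then measure from the edge of the dense centre to the outer fringe along eight evenly spaced radii, aiming for five or more colonies per strain per experiment. Record the core radius too, and report the fringe both in millimetres and relative to colony size, so slow growth isn't mistaken for poor filamentation. Plot every colony, but run the statistics on experiment means, using ANOVA with Dunnett's test against wild type.

Spot fresh plates now at equal cell density and spacing, with wild type on each. If the photos fall short, you'll have replacements in a week.

Liquid cultures are worth adding if the reviewer asks about cell shape or you claim a defect in the yeast to hypha switch. Measure length and width for about 100 cells in each of three cultures, bearing in mind that liquid and agar phenotypes can differ. I'd only borrow the microscope if the fringes are too fine for your camera to resolve.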